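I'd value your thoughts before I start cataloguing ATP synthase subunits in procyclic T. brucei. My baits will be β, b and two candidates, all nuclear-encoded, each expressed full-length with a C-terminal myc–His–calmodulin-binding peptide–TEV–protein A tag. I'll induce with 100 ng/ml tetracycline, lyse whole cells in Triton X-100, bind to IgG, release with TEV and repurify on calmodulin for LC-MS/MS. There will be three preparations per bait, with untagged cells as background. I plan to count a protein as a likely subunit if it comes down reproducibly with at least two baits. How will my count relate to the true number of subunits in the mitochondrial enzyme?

I'd expect your count to be a good approximation of the true number. Triton should leave much of the complex together, and two affinity steps, untagged controls and recovery with multiple baits will remove most background.

Could that large tag keep the baits out of the mitochondrion, so that they collect cytosolic partners from the whole-cell lysate? It would have to mask the targeting signal or resist unfolding during import. But these proteins are generally targeted from the N-terminus, which your full-length constructs leave free, and protein A-based tags ordinarily pass through the import machinery. Any unimported excess would mostly contribute bait and chaperones, while the imported fraction would still bring down the enzyme. Recovery of α, γ and the other F1 subunits will show that in the data you're already collecting.

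So the plain reading holds, and I'd go ahead. Your list should cover most of the mitochondrial enzyme, with the usual margin of a few small hydrophobic subunits missed, such as a or c, and a few tight associates included.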